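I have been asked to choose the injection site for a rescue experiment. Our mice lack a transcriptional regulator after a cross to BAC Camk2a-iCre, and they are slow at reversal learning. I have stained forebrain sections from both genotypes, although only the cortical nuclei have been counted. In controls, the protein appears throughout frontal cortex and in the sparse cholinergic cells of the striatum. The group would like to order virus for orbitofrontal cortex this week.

The usual reasoning picks cortex because Camk2a supposedly spares interneurons, yet this driver hits about four in five striatal cholinergic cells. If our allele deletes well, only a tenth to a fifth of the positive striatal nuclei will be left. Either region could therefore explain the behavior.

Before ordering, I will compare striatal densities of positive nuclei between genotypes, then count choline acetyltransferase-positive cells to see whether the neurons remain. If they are present but lack the regulator, I need separate cortical and striatal rescue groups.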